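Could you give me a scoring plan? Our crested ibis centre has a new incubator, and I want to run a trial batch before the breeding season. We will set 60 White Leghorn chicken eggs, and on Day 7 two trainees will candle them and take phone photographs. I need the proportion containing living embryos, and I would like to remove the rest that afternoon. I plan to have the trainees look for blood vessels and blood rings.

Your plan is right for this batch. Relying on vessels and blood rings falls short when novices score photographs of crested ibis eggs, because it overlooks a strong sign of life, the sharpness of the air-cell edge. Dark, spotted shells may hide the vessels in those eggs, or the trouble may be that vessels are conspicuous for only part of incubation. You are setting White Leghorn eggs, however. Their white shells pass light well, and on Day 7 a living chick embryo has an obvious network of vessels. These are the conditions the poultry rule was made for.

1. Number the eggs in pencil when you set them, and prepare a sheet with one row per egg.

2. On Day 7, darken the room and hold a cool lamp against the blunt end of each egg. Turn the egg gently until the contents are in view, photograph it, and return it to the tray.

3. Score an egg as living if red, branching vessels spread out from a dark embryo.

4. Score it as dead if it shows a blood ring, or a small dark remnant with no vessel network.

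5. Score it as clear if it glows evenly apart from the faint yolk shadow. This group contains infertile eggs and embryos that died too early to be seen.

6. Divide the number living by the 60 eggs set. If 51 were living, for example, you would report 85%. List the dead and clear counts beside that figure.

Have the trainees score by vessels and blood rings as you proposed, remove the dead and clear eggs that afternoon, and leave the living ones to continue incubating.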